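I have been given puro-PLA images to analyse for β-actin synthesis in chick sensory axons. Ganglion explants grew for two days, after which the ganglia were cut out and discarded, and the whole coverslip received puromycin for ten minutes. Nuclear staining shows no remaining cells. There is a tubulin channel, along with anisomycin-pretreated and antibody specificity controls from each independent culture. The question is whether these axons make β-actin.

The ganglia came off before the puromycin went on, and that order decides how I can read the images. Bath labelling is ambiguous when axons are still attached to their cell bodies, because newly labelled somatic protein may travel hundreds of micrometres even during a short pulse. With intact neurons I would want puromycin confined to axons and crossover measured in both directions. Here there were no somata to label, as the nuclear stain confirms, and protein delivered before the cut carries no puromycin.

The ordinary analysis will therefore do. I will mask intact axons using tubulin, apply one detection threshold throughout, and calculate puncta per axonal area. Then I will compare the densities with and without anisomycin, treating each culture as a replicate, and inspect the specificity controls.

If signal clearly exceeds background and those controls are clean, I will report that isolated axons synthesise β-actin. I will avoid calling individual dots translation sites, since puromycin releases chains from ribosomes and they can move before fixation.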